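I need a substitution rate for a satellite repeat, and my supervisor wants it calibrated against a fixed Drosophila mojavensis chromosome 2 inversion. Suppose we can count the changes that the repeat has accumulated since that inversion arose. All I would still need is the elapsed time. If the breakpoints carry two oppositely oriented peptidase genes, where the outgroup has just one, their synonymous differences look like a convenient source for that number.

My denominator is the weak point. In Drosophila, breakpoint copies can be older than the inversion that separated them, despite a single-copy outgroup, and an inflated age would make my rate too low. That age gap is supported by just one pair's synonymous divergence, but I should still start from the species tree. The carriers' common ancestor and their split from the nearest noncarrier give my limits. The peptidase date earns a place only if it falls between them. I'll divide the changes per site by both limits and hand over a range of rates.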